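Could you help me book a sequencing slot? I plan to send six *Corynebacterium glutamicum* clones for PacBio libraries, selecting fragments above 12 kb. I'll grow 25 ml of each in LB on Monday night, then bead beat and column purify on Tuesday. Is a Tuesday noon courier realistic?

Your timetable relies on opening tough cells quickly by force, yet you need their contents long. Impacts that crack an envelope also snap large polymers. Here, beads can leave 2–8 kb pieces, which your size selection would discard.

Detergents alone fail on this organism, but adding Zymolyase can release roughly 20 kb DNA. Although these bacteria lack its yeast glucan target, the preparation also contains protease, which may explain the effect.

Resuspend each pellet in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80, with 30 units of Zymolyase 100T. Incubate at 50°C for 30 minutes, then 37°C for 3 hours. Extract gently with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol. The evidence covers just one isolate, so reserve Wednesday for a sizing gel and book the courier for Thursday.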